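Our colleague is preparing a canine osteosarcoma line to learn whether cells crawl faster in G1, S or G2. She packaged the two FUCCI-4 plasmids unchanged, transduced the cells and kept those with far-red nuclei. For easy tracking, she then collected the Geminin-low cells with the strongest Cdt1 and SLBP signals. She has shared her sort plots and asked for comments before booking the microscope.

Very strong Cdt1 and SLBP signals often develop in cells that have stopped cycling, so her gate may favor quiescent or senescent cells. She should collect G1 cells with modest Cdt1, moderate SLBP and low Geminin, checking the boundary with Ki67 staining. I would also remake the line, deleting H1-Maroon1 before packaging, because the other three reporters distinguish her phases. Stable lentiviral expression of that fusion can hinder U2OS proliferation, though the evidence is slim and may not extend to dog cells. Growing both versions beside parental cells would tell her.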